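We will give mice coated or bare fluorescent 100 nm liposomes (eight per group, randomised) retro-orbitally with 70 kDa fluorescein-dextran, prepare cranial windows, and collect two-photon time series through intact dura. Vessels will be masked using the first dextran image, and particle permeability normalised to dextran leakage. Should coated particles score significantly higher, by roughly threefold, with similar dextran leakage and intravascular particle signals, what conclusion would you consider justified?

Let's ask what else could raise the score threefold. We might suspect the retro-orbital injection, but it drains into the systemic veins, so particles pass through the heart and lungs before reaching the brain, as they would from the tail. Both groups share that route, and their similar intravascular signals exclude a delivery difference anywhere near large enough.

Next we consider leakiness from surgery or from dural vessels, which lack a blood-brain barrier. Either could raise the baseline, but a group difference big enough to explain our result should also appear in the dextran, and it doesn't.

Finally, our mask outlines the lumen, so particles held in the vessel wall can count as outside it. Drift should affect both groups similarly, whereas wall uptake could depend on the coat. That limits how precisely we can name the destination, although it would still be a real effect of coating.

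We can therefore conclude that the coating increases apparent particle permeability roughly threefold in the imaged vessels, without a detectable increase in general leakiness or circulating particle levels. This fits enhanced endothelial uptake and transport. To claim delivery into parenchyma specifically, we would want signal clearly beyond the walls of vessels below the dura.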